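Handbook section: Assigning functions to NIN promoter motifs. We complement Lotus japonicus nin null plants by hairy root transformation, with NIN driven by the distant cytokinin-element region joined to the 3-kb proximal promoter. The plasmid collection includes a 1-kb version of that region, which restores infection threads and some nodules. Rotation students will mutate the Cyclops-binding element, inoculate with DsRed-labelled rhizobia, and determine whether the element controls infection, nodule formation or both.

The stock plasmid would make this element look essential for nodule formation, because a barely sufficient enhancer exaggerates promoter defects.

1. Clone about 5 kb instead: the 472-bp core plus roughly 2.4 kb upstream and 2.2 kb downstream. With these flanks, the mutation removes root hair infection threads but nodules still form.
2. Compare the intact construct with wild type, scoring threads and nodules separately, because good thread rescue can conceal poor nodulation.
3. Mutate this longer construct and count total and infected nodules, since uninfected nodules reveal organogenesis without infection.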